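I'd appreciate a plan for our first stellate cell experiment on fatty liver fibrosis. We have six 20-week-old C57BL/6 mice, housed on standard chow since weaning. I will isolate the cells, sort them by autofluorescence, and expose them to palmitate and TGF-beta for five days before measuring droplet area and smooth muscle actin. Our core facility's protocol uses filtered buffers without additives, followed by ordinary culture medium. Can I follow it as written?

Yes, follow it as written. Antibiotics throughout the isolation become necessary when donors have spent a couple of months or more on a choline-deficient, amino acid-defined, high-fat diet, because those livers can carry bacteria, probably from the gut. Your donors eat chow, and their cells meet the fat and the fibrotic stimulus only in the dish. Normal aseptic technique is appropriate.

Perfuse with EGTA, digest at the facility's usual enzyme strength, wash, and run the density gradient. Collect the cells that fluoresce blue under 405 nm excitation, which is the expected signal from quiescent stellate cells. Complete the isolation in a day, count viable cells manually, and confirm identity with desmin staining on a spare aliquot.

Seed equal numbers in your ordinary medium. Divide each mouse's cells among vehicle, palmitate, TGF-beta and combined treatment, keeping the albumin carrier constant. Stellate cells activate on plastic by themselves, so compare treatments with vehicle wells fixed on the same day. Watch the cultures as you would any primary cells, and use the mouse as your unit of replication.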